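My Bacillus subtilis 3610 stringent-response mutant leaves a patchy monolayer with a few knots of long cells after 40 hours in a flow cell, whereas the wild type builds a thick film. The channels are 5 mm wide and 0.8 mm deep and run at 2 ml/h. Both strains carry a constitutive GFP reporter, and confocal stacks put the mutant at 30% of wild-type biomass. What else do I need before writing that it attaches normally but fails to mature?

Turn up the flow at the end of growth, equally in every channel, and see whether that monolayer stays. At roughly 1 mPa, your present flow lets cells rest on the glass without adhering. Counting them can disguise a severe attachment defect as a maturation defect.

There is no established setting, so calibrate on extra wild-type channels. Step upwards to a rate and duration that remove drifters and leave biomass stable, with the film undamaged. Use complete medium at growth temperature, and note the time and ml/h. For each marked field, divide GFP biomass after the flush by biomass before it to get the retained fraction. Keep both measurements, since fragile biofilm can also come off.

Back at 2 ml/h, stain with SYTO 9 and propidium iodide to assess membrane damage. Your long cells may be chains or may reflect inhibited division. Confirm that the mutant grows in liquid medium and that complementation restores a film that survives flushing. Only cells that remain and look viable should be called biofilm.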